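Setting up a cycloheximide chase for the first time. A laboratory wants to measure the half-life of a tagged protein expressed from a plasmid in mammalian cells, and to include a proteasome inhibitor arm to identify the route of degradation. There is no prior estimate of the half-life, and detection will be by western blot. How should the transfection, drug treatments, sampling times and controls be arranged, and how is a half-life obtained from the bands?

Run a broad pilot first, sampling at 0, 1, 2, 4, 8 and 12 hours, then repeat with five or six points spanning two to three half-lives. Transfect one dish with a modest amount of plasmid, since heavy overexpression can saturate degradation. Split it the next day into identical 12-well cultures so that all share one transfection, and start the chase about 48 hours after transfection.

Add cycloheximide at 50 to 100 µg/mL in warm medium. One arm also receives 10 µM MG132, added 30 to 60 minutes earlier, and the other receives matched DMSO. Give each arm its own time zero, and include untransfected cells and a vehicle-only well harvested at the end. Limit the MG132 arm to about eight hours because of toxicity. Lyse each well in the same volume of cold RIPA with protease inhibitors and freeze it.

Load equal volumes, keeping each time course on one gel. Probe for the tag, a stable loading control and c-Myc, which should largely disappear within two hours if translation is blocked. A stronger ubiquitin smear with MG132 supports proteasome inhibition, as does preservation of c-Myc. A twofold dilution series of the time zero lysate checks that detection is linear.

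Subtract background, divide each band by its loading control and express it as a fraction of time zero. Plot the natural log of that fraction against time and fit a line. The half-life is 0.693 divided by the magnitude of the slope. Fit three independent experiments separately and report the mean and spread.

Stabilization by MG132 suggests proteasomal turnover, best confirmed with 100 nM bortezomib, which is more selective. If there is none, try 100 nM bafilomycin A1 to test lysosomes. If the protein is mostly gone by one hour, sample every 10 to 15 minutes. If it barely falls by 12 hours, switch to a Tet-off construct or pulse-chase labeling, as longer cycloheximide exposure becomes unreliable.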